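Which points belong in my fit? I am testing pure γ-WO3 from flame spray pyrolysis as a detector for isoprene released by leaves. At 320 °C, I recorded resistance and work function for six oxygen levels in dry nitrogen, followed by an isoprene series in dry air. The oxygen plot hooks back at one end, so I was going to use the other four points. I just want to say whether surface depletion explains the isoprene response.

Keep all six points in the figure, and fit none of them. An oxygen reference requires that R and φ both increase reversibly with oxygen and that ln R is straight against φ. A real hook fails that requirement, and trimming it lets your choice of points decide the mechanism.

Run SnO2 to rule out the rig, but your material can do this in a working setup. One suggestion is that oxygen sticks as molecules, altering dipoles and hence φ with little effect on R. Evidence for that cause is thin.

Turn instead to the isoprene data, which can be log-linear even when the oxygen data are unusable. With oxygen fixed, cover sub-ppm levels through tens of ppm and plot ln(R/R_air) against Δφ. If you get a line of slope s, calculate m = 1/(s·kT), using 51 meV for kT.

An m around one lets you write "consistent with depletion control," though it does not establish constant electron affinity. If m is much smaller, check probe noise and seek spectroscopy before naming another mechanism.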